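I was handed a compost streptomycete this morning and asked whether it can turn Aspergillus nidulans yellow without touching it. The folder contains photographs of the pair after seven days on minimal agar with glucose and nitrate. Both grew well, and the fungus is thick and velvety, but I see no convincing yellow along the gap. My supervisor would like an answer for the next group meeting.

I cannot call this negative yet. Even minimal agar grows mycelium dense enough to make induction barely visible, possibly because each cell receives too little inducer. I need a sparse fungus. I will pour salts agar without added carbon or nitrogen, cut two 15 mm wells, and fill one with Aspergillus minimal agar and the other with bacterial M79 agar. Each organism goes on its own plug. After a week at 30°C, I will look for yellow in the thin hyphae approaching the bacterium, with a fungus-only plate to check for starvation colour.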